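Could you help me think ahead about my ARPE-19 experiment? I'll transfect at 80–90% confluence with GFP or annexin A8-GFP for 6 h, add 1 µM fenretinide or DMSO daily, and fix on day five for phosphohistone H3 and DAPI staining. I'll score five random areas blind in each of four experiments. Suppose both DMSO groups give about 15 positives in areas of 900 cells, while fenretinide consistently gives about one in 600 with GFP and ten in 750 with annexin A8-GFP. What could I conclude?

Because the treated areas hold fewer cells, start by converting the counts to mitotic indices. Both DMSO groups come to about 1.7%, fenretinide with GFP to about 0.17%, and fenretinide with annexin A8-GFP to about 1.3%.

Could one positive per area just mean that too few cells remain to count? That would require a nearly empty field, with around 60 cells. You have 600, which would give about ten positives at the control rate. Across five areas in four experiments, you would score roughly 12,000 cells in that group and find about 20 positives where 200 were expected. The lower cell number cannot explain that gap.

The matching DMSO groups also help, since they indicate that annexin A8-GFP does not raise the mitotic index by itself. Its effect appears under fenretinide, where the index is about eight times that of the GFP control. Blind scoring of random areas and consistency across experiments support the comparison. Report positives as a percentage of DAPI nuclei, and test the interaction between construct and drug with the four experiments as your replicates.

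You could conclude that fenretinide reduces the fraction of ARPE-19 cells in mitosis by about 90% at day five, and that annexin A8 overexpression largely counteracts this suppression, keeping the mitotic index at roughly 80% of the control level.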